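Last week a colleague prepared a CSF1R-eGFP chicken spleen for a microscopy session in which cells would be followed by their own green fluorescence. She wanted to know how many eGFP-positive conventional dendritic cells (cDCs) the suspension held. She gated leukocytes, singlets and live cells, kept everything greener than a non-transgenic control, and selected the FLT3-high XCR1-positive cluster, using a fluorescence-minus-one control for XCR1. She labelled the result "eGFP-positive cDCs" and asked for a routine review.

An early eGFP gate causes trouble when the aim is to count every splenic cDC. Something like a fifth of them show little or no reporter despite ordinary surface CSF1R, so a total must come from FLT3 against XCR1 on all live singlets.

Here, the cells will be followed by their own fluorescence, and the quantity wanted is the number of green cDCs. Reporter-negative cells fall outside that question, so excluding them loses nothing she meant to count. With the same boundaries, applying the eGFP gate first or last selects the same events.

Her other choices are sound. She kept everything above background, which retains cDCs that are dimmer than macrophages. She also removed dead cells and used the proper control for XCR1, and her label says exactly what was measured.

She should go ahead with the analysis as it stands. Dividing her final gate's events by live singlet events, then multiplying by the viable cells recovered, gives the number of green cDCs in the suspension.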